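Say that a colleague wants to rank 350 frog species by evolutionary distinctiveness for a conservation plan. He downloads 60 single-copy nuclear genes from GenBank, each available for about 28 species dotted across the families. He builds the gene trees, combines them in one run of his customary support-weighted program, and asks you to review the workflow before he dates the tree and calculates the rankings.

The rankings need more than that single run, since each gene omits about 92% of the frogs. Hybrid weighted ASTRAL's advantage over ASTRAL-III with 20–60% randomly missing becomes an unexplained deficit at 80% in simulations. Beyond 90%, ASTRAL-III itself can miss roughly three branches in ten, and Asteroid usually does better.

He should compare Asteroid, unweighted ASTER and ASTRAL-III. Given disagreement, he should repeat ASTRAL-III with Asteroid's splits available, keeping that result if its quartet score is higher. Rankings that hinge on unsettled clades should be reported as uncertain.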